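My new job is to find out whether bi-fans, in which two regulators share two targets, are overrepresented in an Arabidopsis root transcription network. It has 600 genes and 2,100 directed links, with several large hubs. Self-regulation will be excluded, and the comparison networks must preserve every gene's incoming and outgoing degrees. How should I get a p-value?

Hubs produce bi-fans by themselves, but matching degrees already allows for that. I am less sure about the convenient way of making comparison networks, which is to get each by altering the one before. When replicates inherit a common history, their agreement says little about what a different history would produce.

Antibody modellers meet something like this. A binding score averaged over many structures can perform quite differently when another program builds them, possibly because one builder explores too few shapes.

My builder would be an edge-switching chain. If it stays among similar networks, my null distribution will be too narrow, with its centre displaced in either direction. I could announce a motif that the next run barely supports. Since that can happen even with 10,000 networks, I have to replicate whole runs.

I will start four chains with different seeds, keep all the counts, and overlay the histograms. For each I will calculate p = (b + 1)/(N + 1), where b of the N networks match or exceed mine. Disagreement will mean more switches before and between samples, and an unresolved result if that fails.

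Separately, many programs test concentration, dividing bi-fans by all connected four-node subgraphs. Switching changes that denominator too, which can reverse the verdict. I will declare the count as my primary statistic and report concentration beside it.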